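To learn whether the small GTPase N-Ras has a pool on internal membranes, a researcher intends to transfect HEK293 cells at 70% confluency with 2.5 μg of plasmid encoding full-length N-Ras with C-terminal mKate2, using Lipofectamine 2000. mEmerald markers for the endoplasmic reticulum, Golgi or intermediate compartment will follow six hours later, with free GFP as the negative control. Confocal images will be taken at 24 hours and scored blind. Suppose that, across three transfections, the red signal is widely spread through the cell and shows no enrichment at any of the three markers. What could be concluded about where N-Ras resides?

The position of your tag matters most here. N-Ras reaches membranes through its C-terminal CAAX motif, CVVM. The cysteine is farnesylated, the last three residues are removed and the new end is methylated at the ER, and palmitoylation at the Golgi then supports delivery to the plasma membrane. Farnesyltransferase needs that motif at the extreme C-terminus. With mKate2 fused after it, the cysteine sits more than 200 residues from the end, so essentially none of the fusion should be processed. N-Ras has no strong polybasic region to compensate.

I would therefore expect a soluble protein that fills the cytosol, probably enters the nucleus to some extent, and looks much like your free GFP. Overexpression could also hide a small membrane pool under a bright background, but that is secondary, because even your dimmest cells should lack both Golgi enrichment and a plasma membrane rim.

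You could conclude only that this fusion is diffuse. The result would say nothing about where native N-Ras resides, and would not argue against an internal pool. Move mKate2 to the N-terminus, leave CVVM free at the end, and image cells with modest expression. Include a C186S version as the unprenylated control, which should reproduce the diffuse pattern. With the corrected construct, you should see plasma membrane and Golgi signal, possibly with weaker ER labelling.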